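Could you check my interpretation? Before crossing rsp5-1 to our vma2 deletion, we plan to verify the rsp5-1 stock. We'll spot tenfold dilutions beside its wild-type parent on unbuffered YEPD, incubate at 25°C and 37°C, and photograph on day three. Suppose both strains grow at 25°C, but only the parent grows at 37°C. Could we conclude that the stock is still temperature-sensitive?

You are reading a conditional phenotype, so I would first ask whether your conditions match those under which it is known to appear. A temperature that stops a mutant on one medium may let it grow on another.

That matters in V-ATPase projects, which usually use YEPD buffered to pH 5. For unknown reasons, rsp5-1 and glc7-12 single mutants grow on it at 37°C, while their double mutants with a vma deletion grow very poorly. On such plates, a sound stock could look as though it had reverted.

Your plates, however, are unbuffered YEPD, where rsp5-1 shows its usual sensitivity. The parent would show that the warm plate supports growth, and the 25°C plate that you spotted live mutant cells. So yes, conclude that the stock is temperature-sensitive, and go ahead with the cross.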